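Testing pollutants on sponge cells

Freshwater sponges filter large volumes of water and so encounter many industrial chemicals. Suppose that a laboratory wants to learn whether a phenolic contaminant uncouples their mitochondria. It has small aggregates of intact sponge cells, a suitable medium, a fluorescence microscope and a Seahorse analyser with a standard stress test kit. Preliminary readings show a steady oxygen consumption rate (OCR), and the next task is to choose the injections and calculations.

The standard analysis subtracts the OCR remaining after rotenone plus antimycin A. This assumes that the inhibitors work in the cells being tested. If they do not, subtraction removes real mitochondrial respiration and leaves denominators near zero. Intact Echinococcus multilocularis germinal layer cells can ignore these inhibitors while responding to the uncoupler FCCP. That observation comes from one laboratory and does not predict how sponges behave, so begin with a check.

1. Compare rotenone plus antimycin A with vehicle on sponge cells, verifying the stocks on mammalian cells. If sponge OCR falls to a clear plateau, keep the usual correction. If it stays flat although FCCP raises it, omit the inhibitors and the subtraction, treat the mitochondrial share as undetermined, and continue as follows.
2. Titrate FCCP, using 0.05 to 1.6 µM as a starting range. Find the contaminant's peak separately, because it may lie much higher.
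3. Record baseline and inject oligomycin, starting with 1.5 µM and checking that this suits the cells. Then inject contaminant, FCCP or matched DMSO into separate wells.
4. From the readings on either side of that last injection, calculate relative increase = (OCR after − OCR before) / OCR before. The denominator must be well above cell-free background.
5. Include both controls on every plate, perform at least three independent experiments, and report concentrations alongside responses.
6. Check membrane potential in separate aggregates. Starting conditions, which may need adjusting for sponges, are one hour with 10 µM contaminant, alongside FCCP and DMSO controls, followed by 30 minutes with 0.1 µM TMRE. Wash, image about 30 aggregates per condition, and divide each one's integrated fluorescence by its area.

Uncoupling is supported when OCR rises and TMRE fluorescence falls relative to DMSO. In cells that ignore the inhibitors, their failure to reverse the rise is no evidence against that conclusion.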